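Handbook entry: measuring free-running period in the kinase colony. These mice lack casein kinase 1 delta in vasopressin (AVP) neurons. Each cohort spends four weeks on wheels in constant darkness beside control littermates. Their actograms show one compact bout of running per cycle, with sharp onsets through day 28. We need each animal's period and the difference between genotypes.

1. Confirm sharp onsets in the final week. Weakly rhythmic mice, such as those lacking Bmal1 in AVP neurons, can keep home-cage rhythms yet lose wheel rhythms after 10–20 days of darkness. Laboratories differ on this, so look at your own actograms.
2. Score this colony normally, because its rhythms stay strong throughout.
3. Run a chi-square periodogram on each full record, since more stable cycles give a more precise period.
4. Compare genotype means. No second assay is needed, as this mutant's lengthening agrees between wheels and motion sensors.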